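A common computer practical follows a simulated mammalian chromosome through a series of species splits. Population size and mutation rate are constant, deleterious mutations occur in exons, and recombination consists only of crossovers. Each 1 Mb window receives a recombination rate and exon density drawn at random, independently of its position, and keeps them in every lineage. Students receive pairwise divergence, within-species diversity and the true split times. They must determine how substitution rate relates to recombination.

First decide which windows belong in the calculation. In real genomes, chromosome ends may combine heavy recombination with rapid substitution, probably partly through GC-biased gene conversion. The overall covariance can then be positive while that of the middle half is negative and declining, and the two need separate reports. Here, rates are assigned without regard to position and there is no gene conversion. Nothing creates fast, highly recombining ends, so use the whole chromosome. Trimming would only reduce precision.

1. Plot divergence against position for successively older splits, as a routine check that the output matches the design.

2. For every pair, calculate the covariance between divergence d and recombination rate r across all windows.

3. Plot these values against split time T. With substitution rate k, Cov(d, r) ≈ Cov(ancestral diversity, r) + 2T·Cov(k, r), so halving the slope estimates Cov(k, r). Avoid substituting correlation, whose denominator also changes with time.

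4. Consider the ancestral term. Linked selection tends to make it positive, but constant population size should keep it similar across splits. The fitted intercept should be close to the diversity–recombination covariance in the present-day populations.

5. Repeat the calculation with exon density, for which constraint predicts an increasingly negative covariance. Check that a chance association between exons and recombination does not explain the first trend.

6. Obtain intervals by resampling blocks of windows, using the same draw for all pairs. Pairs that span one ancestral node are nearly duplicates and cannot count as independent observations.

Report the whole-chromosome slope and its interval. A negative slope means that substitution is slower where recombination is higher, as expected if harmful mutations are removed more efficiently there. Results from real organisms are mixed, so inspect each real chromosome's divergence profile and estimate its trend before carrying this conclusion beyond the simulation.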